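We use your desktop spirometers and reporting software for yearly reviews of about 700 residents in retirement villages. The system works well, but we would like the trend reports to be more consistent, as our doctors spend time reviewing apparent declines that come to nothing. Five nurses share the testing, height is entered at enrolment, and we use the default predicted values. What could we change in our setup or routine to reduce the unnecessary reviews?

The biggest gain is likely to come from having a nurse confirm any apparent decline before it reaches a doctor, since ordinary test variation exceeds a year's true loss of roughly 30 mL. A reasonable trigger is an FEV1 fall of 15% from baseline beyond expected ageing, repeated after four to six weeks. New symptoms or a marked drop should go straight through, as should a steady slide in litres beyond expected ageing over three or more visits.

Next, align technique across your five nurses. Aim for three acceptable blows, with the best two within 150 mL, and keep posture and inhaler timing consistent. Check each spirometer daily with a 3 L syringe and postpone testing for four weeks after chest infections.

Trend litres alongside z scores, and remeasure height yearly, because an outdated height makes residents who have shrunk look worse. Use ulna length for anyone markedly stooped. Also check which equations are selected on each unit, as some older sets stop at 70 or 80 years. GLI extends to 95, and earlier visits should be recalculated if you switch. The recommended GLI Global (2023) expects slower decline in old age than GLI 2012, so its scores can drift down without disease, especially FVC in women. Which better describes healthy ageing is uncertain, so check slow drifts against GLI 2012 Other too.

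To see where to start, pull 20 recent false alarms. If litres held steady, look at the predicted values and demographics. If FVC fell more than FEV1, look for short blows. Clustering by nurse or device points to coaching or servicing.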